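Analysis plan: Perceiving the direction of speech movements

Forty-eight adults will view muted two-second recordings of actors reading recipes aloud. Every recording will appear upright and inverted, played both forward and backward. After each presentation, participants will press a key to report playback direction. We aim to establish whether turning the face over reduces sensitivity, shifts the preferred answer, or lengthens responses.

Orientation will be blocked, with 24 participants starting upright and 24 inverted, because intermixing can itself shift criterion and latency, possibly through orientation cueing the answer and through switching costs. Direction will be balanced and randomized within blocks.

From "forward" rates for forward (H) and backward (F) recordings, we will calculate d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2, with z denoting the standard normal quantile. Both measures and log latency will enter orientation-by-order analyses of variance.

We predict an orientation effect mainly on d′. Because supporting evidence is limited, confidence intervals will show what criterion and latency effects remain possible.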